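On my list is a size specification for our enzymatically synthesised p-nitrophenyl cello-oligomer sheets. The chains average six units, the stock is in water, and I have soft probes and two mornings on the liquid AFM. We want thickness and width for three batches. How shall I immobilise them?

Whatever I choose, I'll be measuring an assembly in contact with something else. That contact may change its organisation or determine which particles stay, so good adhesion alone won't guarantee useful dimensions.

Graphite tempts me because it might bind the label. Yet it shows this material as soft rounds that the tip tracks badly, at nearly the proper height. I could write those diameters into the specification unawares.

All three batches will therefore go on freshly cleaved mica, where they should appear as rigid sheets. The evidence is limited, so I'll keep to the demonstrated recipe: 60 µL at 4 mg/mL on 1 cm², 16 hours of air-drying, a water rinse, then 50 mM sodium acetate, pH 5.0. I'll profile only isolated sheets and label the dimensions as those of mica-bound, dried and rehydrated particles.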